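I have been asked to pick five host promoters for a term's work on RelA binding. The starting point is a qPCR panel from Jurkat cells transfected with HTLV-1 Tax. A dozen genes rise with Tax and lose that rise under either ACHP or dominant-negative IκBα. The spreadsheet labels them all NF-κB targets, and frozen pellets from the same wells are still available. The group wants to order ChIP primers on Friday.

Blot those pellets for Tax, then rank genes at matched Tax protein. NF-κB keeps Tax stable in T cells, so both treatments could silence a gene merely by depleting its inducer, even with steady Tax mRNA and an NF-κB-independent promoter. Labs disagree about this effect, so our own lysates must decide.

If Tax dropped, I'll transfect decreasing amounts into untreated cells, holding total DNA constant, and plot each gene's induction against measured Tax. Genes whose blocked samples fall well below their curves get primers first. The others could waste our term.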